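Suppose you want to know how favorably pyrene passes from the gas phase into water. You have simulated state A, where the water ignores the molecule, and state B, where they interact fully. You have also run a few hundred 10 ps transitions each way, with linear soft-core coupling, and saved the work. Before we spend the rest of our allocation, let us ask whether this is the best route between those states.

Picture the water sitting where pyrene is about to appear. The soft core lets it stay, and stay, until it gets shoved out near the end. You pay for that shove in dissipated work.

We want coupling that responds to stragglers. So keep your soft core and use enveloping distribution sampling. With β = 1/kT, write

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))].

Your equilibrium runs give you means μ and standard deviations σ for the gap U_B − U_A. Make E a traveling target, (1−λ)μ_A + λμ_B, and try s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

Underline that minus sign! Positive s favors whichever state is already lower in energy. With negative s, trapped water holds the gap above the target, state B's forces gain weight, and the cavity clears early.

Ramp λ steadily in each direction, count the moving offset as work, and add E(1) to your A-to-B Bennett estimate. Expect to remove only part of the dissipation, mostly during insertion. The molecular evidence rests on one force field, so compare against your own linear runs.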